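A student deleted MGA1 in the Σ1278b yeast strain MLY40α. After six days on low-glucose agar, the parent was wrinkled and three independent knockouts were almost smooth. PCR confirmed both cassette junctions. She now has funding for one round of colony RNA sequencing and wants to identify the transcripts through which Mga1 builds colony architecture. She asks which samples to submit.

**Question 1. What would sequencing her knockout and its parent reveal?**

It would show what losing Mga1 does to cells already defective in Rim15. MLY40α carries the RIM15 nonsense allele 1216G>T, which truncates this nutrient-signaling protein before its kinase domain. Its nominally congenic partner, MLY41a, is intact. The allele barely alters wrinkling alone, but it greatly strengthens the otherwise weak effect of mga1Δ. Her knockouts are therefore double mutants, and she could spend her budget explaining a smoothness that MGA1 loss alone does not produce. Independent transformants all inherit the same problem.

**Question 2. What should she do before extracting RNA?**

Above all, she should sequence RIM15 in her stocks and remake the deletion in a verified RIM15⁺ parent, such as MLY41a.

If the new knockout is milder, she should cross it to a MATα rim15Δ strain of the same lineage carrying a different marker. After dissecting tetrads, she should grow several wild-type, mga1Δ, rim15Δ and double-mutant segregants together on yeast extract and peptone agar with 0.5% glucose, then score them blind on day six. Comparisons belong within each mating type, since MATα colonies are somewhat less complex regardless of RIM15. A double-mutant loss exceeding the two single losses added together indicates synergy, although ordinal scores make the sum approximate. Restoring RIM15 in the double mutant should bring back the mild mga1Δ appearance.

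**Question 3. Which samples should she submit, and what can she conclude?**

The essential pair is wild type and mga1Δ, both RIM15⁺ haploids of one lineage and mating type, with biological replicates. To investigate the nearly smooth colonies, she should add matched rim15Δ and double-mutant samples. The evidence for synergy comes from qualitative colony scoring, so she must test for an interaction in expression separately.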